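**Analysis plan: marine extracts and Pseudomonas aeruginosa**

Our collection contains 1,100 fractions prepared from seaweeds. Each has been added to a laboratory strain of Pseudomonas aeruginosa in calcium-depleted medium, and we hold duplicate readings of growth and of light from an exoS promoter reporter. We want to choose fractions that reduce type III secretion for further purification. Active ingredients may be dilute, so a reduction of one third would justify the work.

Every fraction will be tested for secreted ExoS by supernatant immunoassay, whatever its light reading. After adjusting for growth, we will calculate inhibition as (vehicle − fraction)/(vehicle − secretion-null control), and confirm repeatable, nontoxic hits on gels.

Promoter activity reflects export only indirectly. In Yersinia, limited evidence suggests that feedback needs roughly a 70% block, leaving reductions of 30–50% invisible even with relaxed cutoffs. Pseudomonas regulation differs, so we will plot light against gel-measured secretion across titrations of known inhibitors. Light readings will guide selection only if they track partial inhibition.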